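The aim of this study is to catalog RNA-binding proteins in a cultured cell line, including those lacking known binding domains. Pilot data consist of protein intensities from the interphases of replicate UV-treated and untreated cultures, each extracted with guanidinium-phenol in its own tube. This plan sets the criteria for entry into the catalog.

Interphase signal comes from crosslinked complexes plus free protein, whose recovery also rises with UV. Separate controls miss that rise, so even reproducible pilot hits will count only as UV-enriched candidates.

We will mix equal amounts of differently isotope-labeled irradiated (CL) and unirradiated (nCL) cells before extraction to equalize background, then estimate the bound share of each recovered protein as (CL − nCL)/(CL + nCL). Catalog entry will require a stronger normal-mass immunoblot band after RNase than in an equal untreated aliquot. Other candidates will remain unproven.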